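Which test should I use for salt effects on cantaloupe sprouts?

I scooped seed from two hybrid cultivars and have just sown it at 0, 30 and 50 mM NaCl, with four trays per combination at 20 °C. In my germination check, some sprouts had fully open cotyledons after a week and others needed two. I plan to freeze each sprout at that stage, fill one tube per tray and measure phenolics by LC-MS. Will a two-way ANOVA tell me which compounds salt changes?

One tube per tray and a salt-by-cultivar ANOVA is the usual first choice, but it assumes that matching appearance matches chemistry. Slow melon sprouts can contain several times the hydroxycinnamic acids of fast ones, a gap that can exceed your salt effect. They can also respond differently, and salt can shift a tube's concentration merely by making more sprouts slow.

Collect two tubes per tray, around days 6 and 14, allowing a day or two extra under salt. Take only sprouts with fully expanded cotyledons, and count and exclude overgrown ones. Freeze-dry, weigh and extract each tube separately, then fit this for every compound and class:

concentration ~ salt * cohort * cultivar + (1 | tray)

Report salt effects within each cohort, alongside the late fraction of dry mass, w. A whole-tray figure is (1 − w) × early concentration + w × late concentration. Substituting the control's w shows how much the changed mixture contributed.

The evidence is narrow and cultivars can behave differently, so check the pattern in both of yours.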